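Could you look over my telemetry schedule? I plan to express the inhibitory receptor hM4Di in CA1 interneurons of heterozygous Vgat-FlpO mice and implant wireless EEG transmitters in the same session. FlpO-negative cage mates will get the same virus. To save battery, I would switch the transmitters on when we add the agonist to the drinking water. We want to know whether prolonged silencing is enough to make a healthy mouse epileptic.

Using negative cage mates is customary, but it credits silencing with every seizure the driver line would have had anyway. Injected, implanted Vgat-FlpO heterozygotes can seize with their interneurons left alone, perhaps as many as half or more. This is not well established across colonies, so spend some battery measuring yours.

Randomize hM4Di-expressing carrier littermates to agonist or vehicle, and give agonist to carriers expressing only a reporter. Keep surgery identical and report the negatives separately.

Let the mice recover for two weeks, then record continuous EEG with video for at least a week before changing the water. Record longer if events are rare. Continue from the first dose for at least four weeks, scoring each week separately so that a brief effect remains visible.

Calculate every animal's change from baseline in seizures per day, then subtract the control carriers' mean change from the silenced carriers' mean change. Check that controls hold steady and whether baseline rate predicts the response. Mice that were already seizing can show only that silencing aggravates epilepsy.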